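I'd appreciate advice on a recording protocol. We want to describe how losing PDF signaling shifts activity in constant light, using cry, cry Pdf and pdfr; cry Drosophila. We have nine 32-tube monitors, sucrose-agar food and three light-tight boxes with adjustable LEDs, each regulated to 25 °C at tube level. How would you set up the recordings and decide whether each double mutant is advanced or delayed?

With temperature regulated at the tubes, you can put aside the familiar fear of lamps warming the flies. Your question does assume, though, that each mutant has one shift, whatever the strength of the input it lives under. Removing a signaling pathway can make a normally stable trait vary with that input, and then whoever sets the dial unknowingly picks the result.

Your LED dial is such a case, although we don't know the mechanism. The cry flies will peak at about the same hour across a wide range. Set every box dim and both double mutants should look delayed. Set them bright and cry Pdf should look advanced, while the receptor mutant looks unaffected. You could write two incompatible papers from the same stocks.

Because double-mutant phase depends on intensity, run the boxes at about 30, 300 and 1,000 lux, measured where the flies sit, with one monitor of each genotype per box. Entrain them identically and record nine days, but take each fly's fitted cosine peak on day two. Over half of the double mutants may score arrhythmic later on, so report rhythmicity and period as well.

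At each intensity, subtract the control's circular mean from the mutant's and wrap it as ((difference + 12) mod 24) − 12. Add intermediate intensities if neighboring results jump by nearly twelve hours, where direction becomes ambiguous. Then run the series again, and reserve an unqualified "advanced" or "delayed" for a difference whose sign survives every light level.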